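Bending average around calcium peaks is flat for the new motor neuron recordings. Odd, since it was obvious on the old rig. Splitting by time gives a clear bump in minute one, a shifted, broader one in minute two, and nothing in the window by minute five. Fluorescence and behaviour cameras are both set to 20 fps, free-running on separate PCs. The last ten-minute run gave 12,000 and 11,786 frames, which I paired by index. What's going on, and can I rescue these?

Your two recordings are almost certainly drifting apart, and you can probably rescue them. A difference of 214 frames is 10.7 seconds over ten minutes, or about a second per minute. Pairing by index would shift and smear the bump, then put it about five seconds out by minute five.

Most likely one camera really runs at about 19.64 fps, for example because exposure plus readout exceeds 50 ms. Alternatively, it is dropping frames, which gives stepwise drift.

I'd work through it in this order:

1. Look for per-frame timestamps or hardware frame counters in the metadata and logs. Uniform intervals near 50.9 ms mean a slow camera, while gaps of 100 ms or more mean drops. With timestamps, align the starts and interpolate behaviour onto the fluorescence times. Don't assume the two PC clocks agree.

2. Without timestamps, find events visible in both movies, such as reversals, stage movements or light changes. Plot their frame numbers in one movie against the offset in the other. A straight line gives you the start offset and rate correction, while steps call for piecewise alignment.

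3. If there are no shared events but the recordings started and stopped together, stretch the shorter one's time axis by 12,000/11,786, calculating the ratio separately for each run. This works for a steady rate difference or evenly scattered drops, but not for bursts.

4. Repeat your split by minute. The bump should return with the same lag and width throughout. Avoid tuning the alignment to maximise the bump itself, since that builds in your result.

If a run can't be aligned, its first minute still offers qualitative evidence, but I wouldn't quote a lag from it.

For future recordings, trigger both cameras from one pulse source, keep exposure comfortably below the frame interval and save timestamps. An LED flash visible to both cameras every 30 seconds gives you a cheap independent check.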